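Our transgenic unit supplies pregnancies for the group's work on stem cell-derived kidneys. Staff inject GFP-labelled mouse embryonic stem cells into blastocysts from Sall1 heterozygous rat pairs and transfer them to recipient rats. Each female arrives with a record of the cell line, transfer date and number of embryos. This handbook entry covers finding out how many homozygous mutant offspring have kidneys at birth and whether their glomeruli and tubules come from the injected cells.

The usual approach is to examine newborns, and its weakness is that it misses embryos lost during gestation. That becomes decisive with rat donor cells in mouse hosts, where rescue takes roughly 30–40% tail chimerism and such embryos apparently do not live beyond E14.5. Those experiments need an E13.5 harvest. Ours put mouse cells into rats, so that deadline does not apply. Collect at birth as normal.

1. Check recipients frequently around the expected delivery and examine pups promptly. Animals without kidneys die soon after birth, and having kidneys does not guarantee survival.

2. Log live and dead pups against the number of embryos transferred. This makes ordinary losses visible to anyone reading the results.

3. Euthanise pups under the approved protocol and measure GFP in dissociated tail. This identifies chimeras and helps explain failures caused by sparse donor contribution. Do not borrow a cutoff from the opposite species pairing.

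4. Genotype the host with rat-specific primers or sorted GFP-negative cells. The donor carries intact Sall1, which could otherwise confuse the call.

5. Count, photograph and measure the kidneys of every pup. Non-null littermates show what size and structure to expect at this age.

6. Section the kidneys and stain for GFP with WT1 and LTL. Newborn kidneys already contain glomeruli and proximal tubules, so no culture period is needed to see them.

7. Score cell origin by compartment, using a nuclear counterstain to reveal unlabelled cells. Sall1 loss vacates the nephron progenitor niche, so expect mouse nephron epithelium alongside rat cells in collecting ducts, vessels and stroma.

8. Divide the number of live null chimeras with kidneys by the total number of live null chimeras. Describe this as kidney formation at birth, because anatomy alone does not show that the organs can sustain life.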